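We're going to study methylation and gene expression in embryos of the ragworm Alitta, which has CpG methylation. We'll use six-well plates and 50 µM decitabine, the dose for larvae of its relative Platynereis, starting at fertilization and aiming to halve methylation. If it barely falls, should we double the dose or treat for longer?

Both fixes assume that a drug that works in a relative must work in your animal, given enough of it. But kinship doesn't guarantee a shared response, especially at another life stage, and escalation may add only toxicity. By chasing a larval result in cleaving embryos, you could end up sequencing dying material and discarding gentler, usable treatments.

I can't say how Alitta will respond, but cytidine analogs are inconsistent even among annelids. Decitabine demethylates Platynereis larvae, which later die, and halts Owenia before its first division. Zebularine is usable in Owenia, with a loss of only about 4%.

Broaden the search and drop the halving requirement. Compare zebularine at 10 to 100 µM, lower decitabine doses, and 5 µM GSK-3484862, which succeeds in sea anemones but awaits testing in annelids. Measure methylation against solvent controls in three crosses, then plan around whatever reproducible loss leaves gastrulation and patterning intact.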